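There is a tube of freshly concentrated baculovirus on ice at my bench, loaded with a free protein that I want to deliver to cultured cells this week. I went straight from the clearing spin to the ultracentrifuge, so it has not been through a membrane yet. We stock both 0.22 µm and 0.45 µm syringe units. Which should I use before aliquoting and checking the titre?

Use neither, even though the harvest was never filtered. At this stage a membrane can take away much of the particles' ability to deliver protein, with almost no warning from the titre. No pore size is known to be safe, and you cannot count on pushing slowly.

Divide the stock as it is into sterile tubes in the hood, and keep it at 4 °C for up to two weeks. Culture a little and start over if it is contaminated. Judge its quality by the protein that reaches cells. Next time, filter the dilute supernatant before pelleting and stay aseptic afterwards.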